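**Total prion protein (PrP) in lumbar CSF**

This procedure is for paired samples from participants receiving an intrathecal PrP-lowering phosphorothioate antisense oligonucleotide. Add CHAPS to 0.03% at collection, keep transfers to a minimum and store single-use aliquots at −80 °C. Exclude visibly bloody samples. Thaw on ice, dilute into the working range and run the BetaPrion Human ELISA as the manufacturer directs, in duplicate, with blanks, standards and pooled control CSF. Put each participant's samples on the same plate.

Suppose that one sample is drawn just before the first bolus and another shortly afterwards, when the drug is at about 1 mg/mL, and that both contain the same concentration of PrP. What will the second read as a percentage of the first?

Let's start with what this sandwich ELISA was built for: PrP in biological samples containing no drug. It relies on PrP staying dispersed, with both epitopes accessible. We are adding a sticky polyanion, and phosphorothioate oligonucleotides can bind PrP, so we should ask whether those conditions survive.

At roughly 7 kDa, 1 mg/mL of drug is about 140 µM. CSF PrP is roughly a few hundred ng/mL, or around 10 nM. With a ten-thousandfold excess, we should assume that some binding occurs, even after dilution. But to lower the reading, it must either remove PrP from solution or block an antibody.

Could it precipitate the protein? Oppositely charged polymers clump most readily when concentrated, in low salt and near charge balance. Here we have trace, glycosylated PrP in physiological salt, with detergent and other proteins present. The huge excess of oligonucleotide also favours small, negatively charged, soluble complexes over bridged networks. Substantial precipitation is therefore unlikely.

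Could it mask an epitope? Polyanions bind mainly to the basic patches in the flexible N-terminal region, whereas this type of assay relies largely on recognition of the folded domain. We also dilute the drug into assay buffer, capture PrP with a high-affinity antibody and wash before detection. To imitate even a 20% knockdown, the drug would have to keep a fifth of the PrP hidden through those steps, which is a lot to ask of a reversible, salt-sensitive interaction. Meanwhile, CHAPS and matched handling limit the more familiar loss of PrP to plastic.

So we expect the second sample to read about 100% of the first, within ordinary assay variation of roughly 10%. Spiking pre-dose CSF with 1 mg/mL drug would document this for validation, but the procedure can stand as written.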